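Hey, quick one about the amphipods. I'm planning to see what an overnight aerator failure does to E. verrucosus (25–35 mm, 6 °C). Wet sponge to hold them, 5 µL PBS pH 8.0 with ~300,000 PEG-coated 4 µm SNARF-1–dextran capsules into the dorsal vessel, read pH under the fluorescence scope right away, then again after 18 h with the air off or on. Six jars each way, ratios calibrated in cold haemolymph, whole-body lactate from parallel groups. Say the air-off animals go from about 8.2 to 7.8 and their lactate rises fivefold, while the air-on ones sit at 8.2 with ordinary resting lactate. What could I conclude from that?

Let's follow what the animal goes through. The sponge, needle and microscope can cause struggling, brief air exposure and warming, while the PBS dilutes the haemolymph and adds phosphate buffer. Could that produce a lasting acidosis? Five microlitres is roughly a few percent to a tenth of the haemolymph volume, and we would need a shift of 0.4 units that persists for 18 h. The air-on animals get the same treatment and read 8.2 both times, so any such effect is small. Injection might make animals somewhat more sensitive to low oxygen, but that would mainly affect the size of the response.

Next we have the capsules. Haemocytes could engulf them into acidic compartments, or proteins could coat them and shift the ratio. PEG limits both, and calibration in cold haemolymph covers the immediate matrix and temperature effects. To fool us, slower changes would have to occur almost exclusively with the air off. That is unlikely given the steady controls, and a sensor artefact couldn't raise lactate fivefold.

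We can therefore conclude that 18 h without aeration at 6 °C acidifies the haemolymph by about 0.4 units, a roughly 2.5-fold rise in hydrogen ion activity, and pushes the animals towards anaerobic metabolism. Oxygen shortage is the likeliest cause. Retained CO₂ may contribute to the pH fall, so we shouldn't assign all of it to lactate production, but both are real consequences of an aerator failure. Measuring dissolved oxygen in the jars would tell us how severe the exposure was.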